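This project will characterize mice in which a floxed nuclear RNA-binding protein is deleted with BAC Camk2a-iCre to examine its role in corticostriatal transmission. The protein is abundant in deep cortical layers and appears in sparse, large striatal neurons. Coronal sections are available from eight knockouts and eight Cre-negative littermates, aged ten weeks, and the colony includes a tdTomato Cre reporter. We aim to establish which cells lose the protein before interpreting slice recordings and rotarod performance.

We will treat striatal cholinergic interneurons as targeted unless shown otherwise. Although usually described as a projection neuron driver, this line recombines in roughly 80% of them. Adult CaMKIIα staining cannot exclude this, because even transient Cre expression leaves a permanent deletion.

1. We will verify the driver's identity from stock records and genotyping, since independently made Camk2a lines can differ.
2. We will co-stain controls for the protein and choline acetyltransferase (ChAT). We will record f, the proportion of protein-positive striatal cells that are cholinergic, and the proportion of cholinergic cells containing the protein.
3. We will cross the driver to the reporter and score ChAT-positive cells individually to obtain r, the proportion expressing tdTomato. These rare cells would otherwise disappear among labeled spiny neurons.
4. We will predict the knockout-to-control ratio as 1 − f × r, assuming protein clearance and sparing of other expressing cells. For example, f = 0.95 and r = 0.8 would give 0.24.
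5. Blind to genotype, we will count positive nuclei per square millimeter in matched sections, treating each mouse as one replicate. Loss may exceed or fall short of the prediction because loci differ in recombination efficiency.
6. We will measure ChAT cell density separately. Protein loss at normal density will indicate deletion in living interneurons. Lower density will suggest cell loss or reduced ChAT expression.

Evidence for the expected recombination rate is limited to rostral dorsal striatum in younger mice, so our own measurements will take precedence.

If both populations lose the protein, we will test cortical viral Cre before calling any phenotype cortical. Any ChAT-Cre follow-up will include checking expression in other cholinergic populations, particularly the basal forebrain. If they express the gene, a striatal attribution will require local manipulation or rescue.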